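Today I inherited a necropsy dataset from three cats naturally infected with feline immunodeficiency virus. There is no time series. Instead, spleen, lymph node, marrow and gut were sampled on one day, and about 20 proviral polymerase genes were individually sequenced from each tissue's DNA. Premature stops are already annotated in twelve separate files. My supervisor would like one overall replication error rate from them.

I can't simply add the files together. Infected cells divide and travel, so one stop could appear in several organs. The cat is my unit for pooling.

But this is cellular lentiviral DNA, where APOBEC3 can create identical stops independently. Before merging anything, I'll inspect tryptophan codons for excess guanine-to-adenine changes in editing contexts. If I see that, those targets get a separate numerator and denominator, and their matches merge only with support such as shared mutations outside hotspots.

For the remaining single-base stops, called against lineage consensuses, I'll count each position and substitution once per cat, keeping clearly separate lineage origins apart. That gives N. Every sequence, even a duplicate, adds its possible stop-creating substitutions to T. Then μ = 3N/T, assuming equally likely substitutions, with an exact Poisson interval.

With 80 sequences per cat and R opportunities each, chance pairs should number about R × 3,160 × (μ/3)². I'll confirm that this is tiny and report the repeats and the unmerged rate too. Old proviruses sampled only once will still push my estimate upward.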